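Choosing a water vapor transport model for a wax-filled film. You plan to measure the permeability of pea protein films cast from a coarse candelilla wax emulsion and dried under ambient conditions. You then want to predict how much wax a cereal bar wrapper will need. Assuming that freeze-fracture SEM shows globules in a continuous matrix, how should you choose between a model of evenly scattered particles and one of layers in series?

Establish the wax distribution before fitting either model. Such films can appear unlayered by fracture SEM while stained sections show three layers by differential interference contrast (DIC). Choosing the particle model from that micrograph could build the wrong structure into your prediction.

1. Recast with Sudan Red III added to the wax ahead of emulsification, and include a lipid-free control.
2. Label the air sides, prepare matching sections of even thickness and inspect them by DIC at 200×.
3. Compare each band with the core in bright field. Stronger red suggests wax enrichment. A band without it, particularly one shared by the control, suggests settled protein or an edge effect.
4. For supporting evidence, compare several surface areas of both films by SEM, using 1000× for the air side and 2500× for the underside.

Do not automatically model three bands as two wax barriers around a core. Some wax probably gathers on top, but the bottom may be either wax-rich or settled protein containing wax.

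Use the particle model if staining is even and neither face looks coated. Where a face has a redder band, allow for a probably wax-enriched layer there.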